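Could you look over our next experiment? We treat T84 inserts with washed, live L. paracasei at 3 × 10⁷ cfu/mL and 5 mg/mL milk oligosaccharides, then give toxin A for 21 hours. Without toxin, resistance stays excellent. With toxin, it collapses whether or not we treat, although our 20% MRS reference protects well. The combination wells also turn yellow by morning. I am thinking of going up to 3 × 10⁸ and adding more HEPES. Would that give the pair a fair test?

Your inoculum of 3 × 10⁷ cfu/mL is already in the range where joint protection can vanish. I would go down to about 10⁵. The excellent toxin-free readings don't clear your current dose, because too many bacteria may lower resistance only during challenge.

Leave the buffer unchanged. Protective cultures can fall to around pH 5, and neutralizing them might weaken the effect.

Set up 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, each with and without oligosaccharides, directly on the cells two hours before toxin. Keep toxin-only and MRS wells, and verify that oligosaccharides alone give under 10% protection.

Divide each final resistance by its baseline to get R. Among challenged wells, percent protection is 100 × (R_test − R_toxin)/(R_MRS − R_toxin). Take the inoculum where the pair gains most over its two components added together, widening the series if that is an end point.

The dose evidence is thin, so repeat the winner with a fresh culture. In that run, record counts, pH and cell viability, and include a lactic acid control at matching pH.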